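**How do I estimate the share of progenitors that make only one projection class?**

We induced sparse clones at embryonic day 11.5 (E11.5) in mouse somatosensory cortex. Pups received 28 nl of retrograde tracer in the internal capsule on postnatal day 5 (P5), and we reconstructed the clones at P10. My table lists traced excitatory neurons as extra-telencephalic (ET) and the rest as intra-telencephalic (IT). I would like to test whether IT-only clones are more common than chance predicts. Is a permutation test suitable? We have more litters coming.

**Best answer**

Fix the IT column first, because a permutation test will inherit its errors. A small capsule injection labels mostly E13.5-born neurons and hardly any born at E12.5. That older cohort also lacks callosal labeling, yet your table calls it IT. Clones can thus appear IT-only when they are not, and lineages can appear to make IT neurons before ET neurons.

Use the coming litters to label IT cells directly. Young IT neurons broadly send axons into the corpus callosum, including many that later withdraw them.

1. Inject 0.5% fluorescent cholera toxin B into the callosum itself at P5. Cortical injections reach only some axons, and waiting until maturity loses roughly two thirds of layer 6 labeling.
2. Aim for saturation. Begin 1.0 and 1.4 mm behind bregma, 0.5 mm lateral, spreading about 460 nl per site over depths of 1.05–1.35 mm. Stay at or below about 9 nl per second.
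3. In pilot pups, verify confinement to the tract after two hours.
4. Reconstruct clones in the opposite hemisphere at P10. Keep brains with labeling in most upper-layer and layer 5A neurons and roughly 30% of layers 5B and 6. Poor filling inflates ET counts.
5. Score positive cells as IT and negative deep-layer cells as presumptive ET. Add a second color subcortically in some pups, expecting almost no overlap, and check that callosal label largely avoids CTIP2-positive cells.
6. List cells negative by both routes separately and stain for TLE4. They may be a distinct layer 6 population, although the completeness of deep-layer callosal labeling is uncertain.

Now divide the number of clones whose excitatory neurons are all callosally labeled by the number of clones scored. Compare that fraction with shuffles of cell labels within each brain and layer, preserving clone sizes. In your existing table, rename the untraced cells "unclassified."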